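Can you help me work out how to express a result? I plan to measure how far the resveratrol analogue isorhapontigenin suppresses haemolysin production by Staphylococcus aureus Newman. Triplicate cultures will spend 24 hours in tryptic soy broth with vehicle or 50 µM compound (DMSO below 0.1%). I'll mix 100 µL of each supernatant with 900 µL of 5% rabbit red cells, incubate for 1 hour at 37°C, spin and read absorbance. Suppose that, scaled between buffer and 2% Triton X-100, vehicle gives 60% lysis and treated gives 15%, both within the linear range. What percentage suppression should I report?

Let's start with what we measure, which is haemoglobin released by lytic activity in the supernatant, largely alpha-haemolysin with rabbit cells. If production per bacterium were unchanged, could we still fall from 60% to 15%?

We could if there were far fewer bacteria, roughly a quarter as many on a proportional basis, or somewhat more given density-dependent regulation. But 50 µM is only about 13 µg/mL, whereas resveratrol-like stilbenes generally need roughly 100 µg/mL or more to stop S. aureus growing. After 24 hours in rich broth, both cultures should have reached similar stationary densities, so a shortfall that large is unlikely. An OD600 reading at harvest would document this.

We also carry some compound into the assay, where it might protect red cells or inhibit the toxin. After tenfold dilution, though, we have at most 5 µM against a dense cell suspension, which is unlikely to remove three quarters of the lysis. It also absorbs negligibly at the usual haemoglobin wavelength of about 540 nm.

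So we report (60 − 15)/60 = 75% suppression relative to vehicle at 50 µM, stating that production was measured as supernatant haemolytic activity. The 45 percentage point drop is the absolute difference in lysis.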